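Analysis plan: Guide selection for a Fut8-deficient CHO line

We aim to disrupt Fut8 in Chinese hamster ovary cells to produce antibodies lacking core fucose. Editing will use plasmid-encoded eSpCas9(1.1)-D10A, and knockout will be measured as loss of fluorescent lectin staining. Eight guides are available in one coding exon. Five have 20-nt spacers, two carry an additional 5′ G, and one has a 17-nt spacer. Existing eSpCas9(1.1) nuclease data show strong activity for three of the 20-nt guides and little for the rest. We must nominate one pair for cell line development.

The existing scores come from a nuclease, but the line will be made with a nickase. Guides that look weak with a high-specificity nuclease, including extended and truncated ones, can perform well in pairs with its D10A derivative. Poor RuvC cutting may be irrelevant when only HNH is needed, or a strong partner may compensate. All eight guides will therefore enter a direct pair screen, with no exclusion for nuclease activity or length.

1. Candidates. We will list every opposite-strand, PAM-out pair up to roughly 100 bp apart, with several partners per guide where possible.

2. Transfection. Each pair will be delivered with eSpCas9(1.1)-D10A in three independent replicates. Controls will be a non-targeting guide and each guide alone with nickase, at constant total DNA. Single nicks should yield little knockout and will not inform ranking.

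3. Measurement. We will record the transfected fraction around day 3 and the lectin-negative fraction around day 10. Each well's score will be (lectin-negative fraction − non-targeting background) / transfected fraction.

4. Ranking. Pairs will be ordered by mean score, with ties judged from replicate variation. A guide will be dropped only when all its pairs are clearly outperformed.

5. Confirmation. We will repeat the leaders and sequence amplicons covering both nicks. We expect mostly deletions, which may span close nicks or cluster at one of two distant nicks. The best reproducible pair will be nominated, with predicted off-targets breaking ties.

6. Contingency. If all pairs are weak, we will compare ordinary and Sniper D10A before redesigning. Sniper tolerates truncation better than eSpCas9(1.1) but is less specific.

Support for this approach comes from a few targets in human cells, so our screen must establish whether rescue occurs in CHO cells. We will not assume that two inactive guides work together, or that a mismatched 5′ G behaves like a matched one.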